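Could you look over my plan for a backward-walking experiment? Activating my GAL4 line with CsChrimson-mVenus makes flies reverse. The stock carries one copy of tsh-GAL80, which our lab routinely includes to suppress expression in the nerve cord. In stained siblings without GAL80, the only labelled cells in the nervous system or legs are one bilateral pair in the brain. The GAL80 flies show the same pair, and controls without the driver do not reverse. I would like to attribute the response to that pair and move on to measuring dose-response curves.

Go ahead with that attribution. Relying on GAL80 becomes risky when a driver is active in unwanted cells, because strongly driven cells can make more GAL4 than the available GAL80 can bind, even within the promoter's reported territory. Your siblings without GAL80 show no labelled nerve cord neurons, so there is nothing there to escape, and your conclusion does not rest on subtraction. The pair is also present in the flies you test. Keep the current stock, run your light intensity series with the usual genetic and no-retinal controls, and report the response as evoked by that pair.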